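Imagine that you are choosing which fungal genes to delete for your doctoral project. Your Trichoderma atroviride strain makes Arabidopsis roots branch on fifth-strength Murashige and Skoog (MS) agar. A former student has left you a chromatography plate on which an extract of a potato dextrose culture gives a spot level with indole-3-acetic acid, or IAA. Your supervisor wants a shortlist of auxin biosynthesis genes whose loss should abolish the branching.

Before you spend a year on deletions, ask what the fungus was eating. That spot came from rich broth. In dilute MS, a genuine producer may release no detectable IAA, even with plenty of tryptophan, and the roots may branch anyway.

So grow it for two days in broth and in the liquid version of your plate medium. Split each culture into fresh medium with or without 10 mM tryptophan for two more days, carrying sterile blanks along. Bring the filtrates to pH 3, extract with ethyl acetate in darkness, and run the concentrates on silica beside IAA. Stain with van Urk and Salkowski reagents and heat.

Now, height alone proves little, because other metabolites travel with IAA. Does the colour match? Does tryptophan strengthen the spot? Does a day in the extract switch on the DR5::GUS auxin reporter, compared with solvent alone?

If the MS extract passes, draw up your shortlist. If only broth passes, first examine actual co-cultures by mass spectrometry, since you could have missed traces or production triggered by roots.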